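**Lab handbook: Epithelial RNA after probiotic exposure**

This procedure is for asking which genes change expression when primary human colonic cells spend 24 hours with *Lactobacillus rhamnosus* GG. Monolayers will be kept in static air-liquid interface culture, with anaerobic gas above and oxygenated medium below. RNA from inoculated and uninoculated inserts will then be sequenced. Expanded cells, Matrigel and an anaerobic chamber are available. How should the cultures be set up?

Grow the cells on 8 µm polyester (PET) with an anchored, dried collagen I film beneath the Matrigel. Sheets on standard 0.4 µm PET look healthy in air, but become patchy under anaerobic gas and largely die or detach during this exposure, leaving you sequencing remnants.

1. Treat the membrane with plasma (5 minutes) and 5% aqueous 3-aminopropyltriethoxysilane (one hour). Wash, apply 1% glutaraldehyde (30 minutes), and air-dry. This anchors the collagen.
2. Gel 200 µL of neutralized 1 mg/mL collagen I in a 12 mm mold (37 °C, 30 minutes). Unmold, dry (40 °C, at least 5 hours), and rinse. Without this film, cells won't reach confluence.
3. Mount on oxygen-impermeable inserts, disinfect, rinse, and coat with 1% Matrigel.
4. Culture six days submerged and four at the aerobic interface. Retain growth factors throughout, because withdrawal reduces viability.
5. Inoculate and plug inserts in the chamber, then incubate with the basal side oxygenated.
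6. Put uninoculated controls on the same support, because it raises IL-8 secretion by itself.
7. Extract RNA at 24 hours, while the sheet is intact.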